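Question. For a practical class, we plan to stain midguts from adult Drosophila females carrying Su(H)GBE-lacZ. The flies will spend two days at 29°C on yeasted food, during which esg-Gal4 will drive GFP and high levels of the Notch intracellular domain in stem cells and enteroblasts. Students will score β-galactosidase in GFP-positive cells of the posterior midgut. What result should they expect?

Model answer. Two cell types are being judged against one detection limit, which can make the less responsive type seem inert. A feeding rat's chin can seem insensitive in this way when touched only with filaments chosen for paws.

That error needs a weak responder. Normal midgut stem cells provide one: their low Notch activity escapes Su(H)GBE-lacZ, although E(spl)mβ-lacZ shows a faint signal that Notch RNAi abolishes. Here, however, the scored cells all make abundant Notch intracellular domain, which activates transcription without ligand. No weakly signalling population remains among them.

Students should therefore see clear β-galactosidase in most or all GFP-positive cells, including former stem cells now being pushed to differentiate. Su(H)GBE-lacZ detects strong ectopic activation well, and the class can use it as planned.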